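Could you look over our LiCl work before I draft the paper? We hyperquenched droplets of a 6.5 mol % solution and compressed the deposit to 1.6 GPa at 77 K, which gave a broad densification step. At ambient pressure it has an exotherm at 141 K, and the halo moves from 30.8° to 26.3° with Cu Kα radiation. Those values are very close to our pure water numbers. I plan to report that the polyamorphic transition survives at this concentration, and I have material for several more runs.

Matching end states to water is the customary argument, but it overdiagnoses polyamorphism. Salt-dominated glass becomes mobile near 140 K and relaxes with much the same heat release and halo shift. For hyperquenched, pressure-annealed LiCl, relaxation is the better reading from roughly 6 mol % upward. That boundary is thinly supported and other labs' results vary, so test it with water, a dilute solution, and a concentrated reference alongside your sample.

First, warm each to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench. Next, scan at 30 K/min just past the exotherm without crystallizing, hold at 128 K for 30 minutes, cool, and repeat.

Enlarge the first trace around 120 K. A glass transition there, followed by a spike and a different transition on rescanning, supports your claim. One large step at 140–142 K in both traces, matching the reference, points to relaxation. Seeing it only in the rescan is inconclusive.

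Finally, take diffraction patterns every 2 K. If smooth drift accompanies a shared transition, report continuous relaxation toward the ambient-pressure structure, while allowing that a sharp component could be hidden.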